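Motility assays are meant to find the drug concentration that paralyses heartworm larvae. Larvae raised in culture can stop moving at far lower doses than larvae of the same age taken from animals, probably because culture leaves them stunted and frail.

Wheat breeders likewise screen for resistance to bunt, a fungal disease. Lines that hold up outdoors can fail after artificial chilling and greenhouse growth, probably because prolonged cold weakens some resistances. In both cases, artificial rearing produces a vulnerability that normal life conceals or prevents.

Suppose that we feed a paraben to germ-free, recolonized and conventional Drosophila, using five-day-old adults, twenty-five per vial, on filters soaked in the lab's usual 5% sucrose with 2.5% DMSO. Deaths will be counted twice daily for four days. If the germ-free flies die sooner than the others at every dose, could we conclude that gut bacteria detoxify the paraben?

That inference assumes that unusually reared animals tolerate everything else in the vial, although rearing can change tolerance broadly. The germ-free flies stand where the cultured larvae and indoor wheat do, and they face two challenges, paraben and solvent. Solvent deaths would exaggerate the paraben's toxicity and imitate a loss of detoxification.

The conclusion would therefore be unsupported. For unknown reasons, 2.5% DMSO alone can kill germ-free adults while sparing conventional ones. Breeders can return to the field, but we need our artificial animals, so we must ease the exposure. Merely adding a solvent-free control cannot recover the curve.

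1. Use 0.25% DMSO or less throughout, rerunning conventional flies at that level.
2. Prepare 400× stocks for 0.25%, and confirm that the strongest dissolves.
3. Give every microbial condition, recolonized included, vehicle and solvent-free controls. If their survival differs, reduce the solvent and repeat.
4. Measure the paraben's effect against each condition's own vehicle, then compare conditions.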